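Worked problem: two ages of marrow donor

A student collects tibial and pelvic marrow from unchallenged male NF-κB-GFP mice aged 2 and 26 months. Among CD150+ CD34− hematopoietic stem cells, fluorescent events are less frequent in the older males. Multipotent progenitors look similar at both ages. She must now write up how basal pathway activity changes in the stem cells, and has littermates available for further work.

She cannot yet tell. Signaling may have increased, with weakly active cells going unseen and highly active ones differentiating beyond her gate. She should base her answer on fresh-cell measurements of phospho-p65 in pooled Lin− Sca-1+ c-Kit+ cells and stem cell Il6 mRNA, IL-6R and TLR4. If these rise, she should report higher activity. To explain the fluorescence, she then needs an eight-hour LPS plus Pam3CSK4 challenge and replating of GFP+ versus GFP− stem cells. Retained inducibility and a steeper GFP+ colony deficit in old males would suggest exit, pending fate tracing.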